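Dear colleague,

Neurons loaded with a cadherin that lacks its adhesive outer region can look healthy, yet fail to migrate. The construct cannot stick to anything outside, but its inner tail probably draws partners away from the cadherin that the cells need for moving.

Or consider mTORC1, a growth-controlling kinase. Starving HeLa cells turns it off and releases it from lysosomes, and a complex called AP-5 moves in. Inhibitors turn it off but leave it parked there, and AP-5 departs, possibly crowded out. In both examples, a protein that has stopped working seems to go on taking up something that others need. Now to your proposal.

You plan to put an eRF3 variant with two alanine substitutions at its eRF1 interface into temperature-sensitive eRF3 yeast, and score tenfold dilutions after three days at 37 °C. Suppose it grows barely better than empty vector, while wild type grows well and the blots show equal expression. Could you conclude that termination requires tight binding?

You too would have a disabled protein on the premises. Host eRF3 corresponds to the cadherin tail or the parked kinase, and eRF1 is what it may monopolise. Wild type could win eRF1 back while your variant could not. You would then declare tight binding essential when it was needed only to beat a rival.

That explanation is unproven, and other groups' findings vary. Still, all you could write is that the variant complements poorly in this background, possibly through competition. Even "defective at 37 °C" goes too far. Nor would good growth settle things, because resident copies of a self-assembling protein can cover for a bad one.

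Test it by shuffling the same plasmids into a deletion strain and verifying the resident's loss by blot. Include a partly defective mutant that binds normally, which should score alike in both hosts. Then measure growth and read-through at 30 and 37 °C. A defect that survives the resident's removal is one you can claim.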